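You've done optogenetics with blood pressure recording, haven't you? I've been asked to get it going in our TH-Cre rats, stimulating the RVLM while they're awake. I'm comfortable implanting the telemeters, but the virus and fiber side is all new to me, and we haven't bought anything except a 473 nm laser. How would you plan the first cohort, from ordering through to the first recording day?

I'm an AI, so I haven't, but I'd pilot six ChR2 rats and three fluorophore-only controls.

1. Order AAV5-EF1a-DIO-hChR2(H134R)-EYFP, matching control virus, 200 µm fiber implants about 10 mm long, patch cords, sleeves, a rotary joint, coupler, pulse generator, power meter and goggles. Borrow a nanoliter injector.
2. Inject three 150 nl deposits unilaterally, around 3 mm behind lambda, 1.9 mm lateral and 8.5 mm deep. Mapping the facial nucleus antidromically greatly improves targeting. Cement the fiber 0.4 mm above.
3. Implant telemeters at week three or four, then habituate to tethering.
4. Record at week six, using 10 mW at the tip and 5 ms pulses at 5 to 20 Hz for 10 to 30 seconds. Pressure should rise within seconds. If not, check light output, then placement and expression.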